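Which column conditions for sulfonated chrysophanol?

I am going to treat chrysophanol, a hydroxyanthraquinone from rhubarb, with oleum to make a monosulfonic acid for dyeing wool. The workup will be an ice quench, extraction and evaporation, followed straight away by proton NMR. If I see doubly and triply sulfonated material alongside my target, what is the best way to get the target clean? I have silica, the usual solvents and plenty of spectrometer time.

Find out whether the mixture keeps its composition before you design a separation for it. Weigh two equal portions of fresh crude. Run a quantitative proton spectrum on one immediately, with an internal standard. Give the other three hours of stirring in acetonitrile/hexane at room temperature, evaporate the whole portion without heat, and measure it identically.

I suggest this because of emodin, a close relative. In its worked-up oleum crude, that treatment strips the surplus sulfonic acid groups from the di- and trisulfonated products, leaving one monosulfonic acid that can be isolated in about 75% yield. This isn't established for chrysophanol, but if it behaves alike, your column would be removing future product.

If your target grows as the other compounds fade, stir the whole batch before purifying. Allow longer if conversion is incomplete, and cut the time if chrysophanol itself appears. Signals that vanish with no gain in target should send you looking for a precipitate or decomposition. If the two spectra match, go on and separate the mixture, or adjust the sulfonation.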